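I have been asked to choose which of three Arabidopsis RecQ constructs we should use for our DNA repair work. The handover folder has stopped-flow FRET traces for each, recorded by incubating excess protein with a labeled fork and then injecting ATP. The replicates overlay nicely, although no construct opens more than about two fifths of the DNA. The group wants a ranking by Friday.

Before ranking anything, I need to know whether these plateaus belong to the proteins or to the protocol. Every construct met DNA before ATP, and that order can hide about half the activity while giving perfectly repeatable curves. The evidence comes from one yeast helicase, so I must test it on our plant proteins.

I will run each construct two ways, preincubating for five minutes at our assay temperature. One run holds protein with the fork and starts with ATP. The other holds protein with ATP and magnesium and starts with the fork. Both will end up at 100 nM protein, 2 nM fork, 2 mM ATP and 10 mM magnesium.

Then I will fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] and compare the rates and A1 + A2. Any gain should vanish with an ATPase-dead version.

The constructs might respond unequally, so Friday's table will show both orders. If order makes no difference, I will move on to reannealing, inactivation and ATP depletion.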